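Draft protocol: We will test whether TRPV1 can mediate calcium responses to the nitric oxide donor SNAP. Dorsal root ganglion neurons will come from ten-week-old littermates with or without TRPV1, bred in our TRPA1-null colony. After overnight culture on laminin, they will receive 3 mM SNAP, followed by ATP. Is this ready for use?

Comments: Attributing a difference to one missing gene overstates its role if a second responder fails along with it. TRPV1 deletion can do this by suppressing TRPA1's SNAP responses, something to check in TRPA1-bearing cultures, since laboratories and agonists give conflicting results.

That error requires TRPA1 activity in the controls for the knockouts to lose. Neither of your groups has any, so it cannot contribute to the difference. Proceed as drafted.

1. Apply SNAP to both genotypes for five minutes.
2. Confirm viability with ATP.
3. Set the response threshold at the first minimum after the background peak in the fold-change histogram.
4. Compare amplitudes and percentages responding.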